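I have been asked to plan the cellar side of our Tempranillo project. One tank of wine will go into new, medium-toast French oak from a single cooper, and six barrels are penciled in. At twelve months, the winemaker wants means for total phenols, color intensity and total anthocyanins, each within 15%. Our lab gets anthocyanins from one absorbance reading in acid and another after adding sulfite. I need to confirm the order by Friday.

Ordinarily I would assume a coefficient of variation (CV) of 10–15% for matched barrels and approve six, but that could understate the anthocyanin CV threefold. Our assay subtracts scaled sulfite-resistant color from total pigment color. Once about half the pigment has polymerized, the remainder is small, and modest shifts in either reading move it greatly. I should expect 30–50%, against about 3% for phenols and intensity, even with one cooper.

For a 95% interval of ±d percent, I solve n = (t × CV/d)², using n − 1 degrees of freedom, and round up. Taking 37%, I need about 26 barrels. Six would deliver only ±39%.

Before requesting twenty more, I will sample year-old barrels of similar wine individually and run our assay beside liquid chromatography or the pH-differential assay. Those can give CVs of 3–10%, although the evidence is thin and the gap unexplained. If my pilot supports 10%, about five barrels will do. Otherwise, the winemaker must fund more, accept wider limits or prioritize color. At the end, I will report the interval actually achieved.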